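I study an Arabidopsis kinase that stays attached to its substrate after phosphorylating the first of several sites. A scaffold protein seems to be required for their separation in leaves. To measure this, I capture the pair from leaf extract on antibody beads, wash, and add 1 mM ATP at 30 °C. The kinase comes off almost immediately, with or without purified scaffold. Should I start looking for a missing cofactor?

First test whether isolation removed the step your scaffold controls. Bead-isolated aPKC–Par6–Lgl behaves as mostly nucleotide-free, so ATP bypasses the slow ADP departure that its regulators appear to accelerate. Your complex could behave similarly.

Split the washed beads. Incubate half with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and half in that buffer without ADP. Try 10–15 minutes and leave the ADP in, treating these as conditions to optimize.

Bring everything to 16 °C and take time zero. Give each half 100 µM ATP alone, scaffold alone, or scaffold followed immediately by ATP. Collect and wash beads at 2.5, 5, 10 and 15 minutes, normalize kinase-to-bait signal to time zero, and compare early slopes.

You are looking for loading to suppress release and for scaffold plus ATP to restore it. If the fast drop persists, load longer or raise ADP. This is untested for your kinase and should help only if ADP departure is its regulated, rate-limiting step.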